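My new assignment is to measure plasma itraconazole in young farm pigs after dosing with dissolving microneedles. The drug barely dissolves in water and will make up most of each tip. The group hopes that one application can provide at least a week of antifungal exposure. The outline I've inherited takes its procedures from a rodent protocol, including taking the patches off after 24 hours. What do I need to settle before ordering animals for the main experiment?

I need a wear time established on live farm pigs. High-load islatravir tips in large, dense patches can take two days or more to dissolve on minipigs, despite delivering within a day in rats and excised piglet skin. There, one day's wear delivers almost nothing, while 48 hours gives much greater, though uneven, absorption. Whether itraconazole behaves that way in farm pigs is an open question, and bench skin won't answer it.

I'll put the final patch and dressing on matched sites in a pilot, taking half off at 24 hours and half at 48. Then I'll examine the tips and assay the patches, dressings and skin wipes against unworn patches.

If less drug remains at 48 hours, I'll lengthen wear. If little remains at either time, the outline can stand. If most remains at both, I'll try still longer wear, better insertion or a new formulation.

Those residues tell me whether release is incomplete, but not why, or how much entered the blood. I'll therefore follow plasma with the chosen wear, and order the main group once exposure is adequate and lasting.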